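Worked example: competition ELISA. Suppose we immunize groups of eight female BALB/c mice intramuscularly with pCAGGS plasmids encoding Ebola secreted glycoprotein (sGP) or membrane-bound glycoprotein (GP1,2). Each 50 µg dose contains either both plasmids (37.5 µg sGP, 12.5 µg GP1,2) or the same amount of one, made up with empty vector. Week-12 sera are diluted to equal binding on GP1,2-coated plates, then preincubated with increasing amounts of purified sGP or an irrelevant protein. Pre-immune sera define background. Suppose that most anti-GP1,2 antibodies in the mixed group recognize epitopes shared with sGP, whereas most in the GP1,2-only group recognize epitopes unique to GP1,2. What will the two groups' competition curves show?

A competition ELISA measures how much of a serum's binding to a coated antigen can be blocked by a protein in solution. Antibodies that recognize the soluble protein have their binding sites occupied during preincubation and are washed away. The rest bind the plate as usual. With competitor in excess, the fraction of signal lost approximates the share of binding due to cross-reactive antibodies.

Here, sGP and GP1,2 have the same first 295 or so amino acids, but the mucin-like domain and GP2 belong only to GP1,2. Soluble sGP can therefore block antibodies to shared epitopes, while leaving those to unique epitopes free.

Could a difference in titre masquerade as a difference in specificity? A serum with more antibody can need more competitor, which would matter if the sera were compared at one fixed dilution. These have been diluted to equal GP1,2 binding, however, and sGP is titrated. Remaining differences in concentration or affinity may shift a curve sideways, but no amount of sGP will block an antibody that does not recognize it.

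**The mixed group's curve will fall substantially as sGP increases**, reaching a low plateau once most of the background-subtracted signal is gone. It need not reach the pre-immune level, because a minority of antibodies still recognize unique epitopes.

**The GP1,2-only group's curve will stay high**, with at most a modest decline as its minority of cross-reactive antibodies is blocked. Most of its signal will remain even at the highest sGP concentration.

The irrelevant protein should leave both groups near 100% binding, confirming that the inhibition is specific. Thus, two sets of sera that start with the same signal will separate as sGP is added, and the gap between their plateaus reflects how far co-immunization has shifted the response toward shared epitopes.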